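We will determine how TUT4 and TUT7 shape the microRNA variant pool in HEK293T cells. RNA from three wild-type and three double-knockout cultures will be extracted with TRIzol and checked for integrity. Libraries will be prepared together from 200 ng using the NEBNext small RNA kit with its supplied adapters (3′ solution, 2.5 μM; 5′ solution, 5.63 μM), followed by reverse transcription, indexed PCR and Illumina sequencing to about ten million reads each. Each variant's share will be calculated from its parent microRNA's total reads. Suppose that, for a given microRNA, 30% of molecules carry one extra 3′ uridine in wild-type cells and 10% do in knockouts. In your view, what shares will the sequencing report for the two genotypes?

Read shares equal molecular shares only if the uridylated and unmodified forms are recovered equally well. TRIzol extraction can selectively lose some low-GC microRNAs when very few cells are used, but ordinary HEK293T cultures supply ample RNA, and one extra nucleotide should barely affect precipitation. Reverse transcription, PCR and a sensibly broad size selection should likewise distinguish little between nearly identical inserts.

The adapters are a larger concern. Besides supplying priming sites, these fixed sequences fold together with each microRNA, and the resulting structure determines how well the ligases work. An added uridine changes the very nucleotide being joined to the 3′ adapter and can shift the pairing around that junction. Differences of severalfold are plausible, while even a twofold disadvantage would turn 30% into about 18%. Dividing by the parent microRNA's total reads does not remove this bias, because it acts between variants within that total. Preparing libraries together only makes it consistent.

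In a simple two-form case, if the true uridylated fraction is p and its relative capture efficiency is b, the reported share is bp/(bp + 1 − p). As rough illustrations, a fourfold disadvantage gives 10% in wild type and 3% in knockouts, whereas a fourfold advantage gives 63% and 31%. The odds ratio between genotypes, about 3.9, survives because b cancels, provided the mix of other variants changes little. The percentages and their threefold ratio generally do not.

The sequencing should therefore show a lower uridylated share in knockouts, but it cannot be expected to report 30% and 10%. Both values will probably be displaced in the same direction, by an amount specific to that microRNA that cannot be known without calibration. Recovering the true shares calls for synthetic unmodified and uridylated forms mixed at known ratios and carried through the protocol, ideally with randomized-end adapters and high PEG to reduce ligation bias.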